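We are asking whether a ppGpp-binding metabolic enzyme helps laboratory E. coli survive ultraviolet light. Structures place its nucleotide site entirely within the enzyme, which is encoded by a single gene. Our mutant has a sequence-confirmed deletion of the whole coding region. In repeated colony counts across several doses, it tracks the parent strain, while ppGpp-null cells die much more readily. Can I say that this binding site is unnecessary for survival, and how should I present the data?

A mutant reveals whether a binding site is needed only if it actually disables that site. Point substitutions can fall short when they remove phosphate contacts but preserve base recognition. Your deletion removes the entire protein, so no pocket remains and the ordinary interpretation holds. Divide each irradiated titer by its matched unirradiated titer, plot survival on a logarithmic axis against dose, and give confidence intervals for the mutant-to-parent ratios. You can then report that the enzyme, including its ppGpp site, is dispensable for survival over the doses tested.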